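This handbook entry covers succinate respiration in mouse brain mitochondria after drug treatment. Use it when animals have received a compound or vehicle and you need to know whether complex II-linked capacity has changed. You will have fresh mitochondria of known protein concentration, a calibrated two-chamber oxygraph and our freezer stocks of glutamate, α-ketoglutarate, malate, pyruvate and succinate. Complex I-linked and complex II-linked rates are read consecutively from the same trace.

1. **Open with 10 mM glutamate and 2 mM malate, and keep α-ketoglutarate out.** This choice matters most. Glutamate lets aspartate aminotransferase remove oxaloacetate, which inhibits complex II, while α-ketoglutarate favours the reverse. Probably for this reason, α-ketoglutarate can take roughly 40% or more off the later succinate rate and make unequal groups look equal.

2. **Add 2 mM ADP and 10 mM pyruvate.** The resulting complex I-linked rate helps show whether a drug effect is selective.

3. **Add about 1.5 µM rotenone, then 10 mM succinate, and read the plateau.** Titrate doses for each new type of preparation. Rotenone curbs oxaloacetate formation from malate but leaves transamination working, so it cannot replace step 1.

4. **Add atractyloside.** This gives the non-phosphorylating rate. Keep both absolute values, because their ratio may stay constant when a drug lowers both.

5. **Run the same preparation with α-ketoglutarate instead of glutamate in the other chamber.** Suppression equals 1 − (succinate rate in that chamber / succinate rate in the glutamate chamber). Work out the treatment effect under each condition. The evidence covers few conditions, and additions such as calcium or glycerol-3-phosphate may alter the size, so measure it locally. Good coupling and reproducibility cannot exclude suppression.

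6. **Repeat the glutamate run with succinate ahead of rotenone.** Agreement shows that the finding, including a finding of no change, holds beyond one order of additions.

7. **Check specificity before naming a target.** A defect confined to succinate oxidation should raise the complex I-linked to complex II-linked ratio without changing complex I-linked or complex IV rates. Only a direct assay can assign it to succinate dehydrogenase, since respiration involves other steps too.

8. **Flag archived runs that used only α-ketoglutarate.** Describe them as succinate-supported respiration in the presence of α-ketoglutarate, malate and rotenone, and say that inhibition could have obscured a drug effect. Repeat them with glutamate. Never apply a standard multiplier, because treatment may change the suppression.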